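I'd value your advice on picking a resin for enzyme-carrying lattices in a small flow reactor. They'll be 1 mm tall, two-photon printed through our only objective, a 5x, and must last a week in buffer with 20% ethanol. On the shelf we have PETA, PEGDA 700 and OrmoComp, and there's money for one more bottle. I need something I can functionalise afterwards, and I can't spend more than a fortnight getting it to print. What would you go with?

I'd use PETA and spend the money on an efficient two-photon initiator such as DETC. PETA is stiff enough for 1 mm lattices, swells little in aqueous ethanol and retains acrylate groups for coupling. Your main risk is the weak focus of the 5x, so check that DETC suits your laser (it works near 780 nm).

- Dissolve about 0.25 wt% DETC under yellow light and print on methacrylate-silanised glass.
- Run a power and speed grid on small blocks, then at full height. Voxels will be very elongated, so start with 50 µm struts and generous pores.
- In the tall blocks, also vary layer spacing from half the single-layer height to below a tenth, since overlapping layers can still bond too weakly to survive development. The limit depends on the resin, so use the widest spacing that develops intact and near design height.
- Develop in PGMEA, then IPA, and save any UV post-cure until after coupling, since it consumes acrylates.
- React with cysteamine at about pH 8, rinse, activate with 1 to 2.5% glutaraldehyde for an hour, wash thoroughly and add enzyme.

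Soak your first decent print in the running buffer for a week while you optimise. Later, assay the outflow for activity to catch enzyme leaching.

If PETA cracks, blend in 10 to 20% PEGDA 700, which swells too much to be my choice alone. If nothing prints by day five, try OrmoComp, which already contains initiator and can be plasma treated and aminosilanised. If your printer's maker sells an acrylate resin with a validated 5x recipe, buy that instead of DETC.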